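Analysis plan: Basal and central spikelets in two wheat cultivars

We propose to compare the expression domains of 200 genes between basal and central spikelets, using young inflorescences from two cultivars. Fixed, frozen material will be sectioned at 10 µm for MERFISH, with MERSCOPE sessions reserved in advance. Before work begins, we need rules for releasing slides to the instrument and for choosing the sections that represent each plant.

Visible tissue will not be grounds for exclusion or rescheduling. Such wheat sections remain visible after days in clearing buffer while still producing good MERFISH data, so the customary transparency endpoint would remove usable samples.

Each plant will contribute spare sections. Autofluorescence will be viewed in the DAPI channel before hybridization, and again at matching settings after 3–8 hours in 70% ethanol in the manufacturer's photobleacher. Hybridized, gel-embedded sections will receive one day of proteinase K in clearing buffer at 47 °C, followed by one to four days of enzyme-free clearing buffer at 37 °C, as bookings dictate. These timings are workable, though not established as the best.

At each session, slides with persistently high background will receive 3 more hours of photobleaching. All will be stained with DAPI and PolyT and checked for labeled nuclei. A satisfactory appearance does not assure good transcript capture, which varies among replicates. We will therefore image the spares as well and select each plant's representative sections from the resulting data.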